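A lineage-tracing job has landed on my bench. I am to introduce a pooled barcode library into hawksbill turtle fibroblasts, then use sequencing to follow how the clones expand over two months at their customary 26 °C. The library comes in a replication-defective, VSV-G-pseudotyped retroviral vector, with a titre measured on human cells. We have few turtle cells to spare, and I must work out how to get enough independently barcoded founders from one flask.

That titre will probably overpromise if I infect at 26 °C, because mammalian retroviral vectors are inefficient in cool cultures, and every missed cell is a lost founder. I will infect at 37 °C for 12–20 hours at biosafety level 2, change the medium, and run the two months of growth at 26 °C. Since I cannot be sure hawksbill cells respond like other sea turtle cells, I will first check EGFP delivery and recovery at 26, 30 and 37 °C. Then I will set the library dose at the chosen temperature, aiming for mostly single barcodes.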